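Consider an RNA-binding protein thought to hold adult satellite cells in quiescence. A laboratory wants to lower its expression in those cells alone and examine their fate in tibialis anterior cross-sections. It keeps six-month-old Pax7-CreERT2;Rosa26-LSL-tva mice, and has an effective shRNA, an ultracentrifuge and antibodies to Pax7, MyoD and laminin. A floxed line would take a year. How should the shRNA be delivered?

The obvious tool appears mismatched to the condition of its target. Yet a method that performs poorly in some condition may still perform well enough, if each success can be identified and scored. These mice are built for RCAS, which favors dividing cells. Ruling it out costs a year, while injuring the muscle to accommodate it starts activation signaling in nearly half the satellite cells within 30 minutes, ruining the baseline.

Repeated systemic dosing can deliver a scorable RCAS knockdown to uninjured muscle. Experience is inconsistent between laboratories and no required titer is established, so begin by measuring the labeled fraction of Pax7+ cells, with injected TVA-negative animals as background.

Concentrate RCASBP(A) carrying CMV-mCherry and either the U6-driven shRNA or a scrambled version. Three days after tamoxifen, start three consecutive daily tail-vein injections. Examine some mice at 72 hours, when fibers should be unlabeled, and fix the remaining muscles immediately on harvest, three weeks after the last dose.

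Expect labeled single cells in controls to be over 95% Pax7+ and under 5% MyoD+. Total Pax7 counts can stay flat despite activation, so judge loss of quiescence, mouse by mouse, from a higher MyoD+ fraction among labeled cells and more mCherry+ fibers per mCherry+ single cell.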